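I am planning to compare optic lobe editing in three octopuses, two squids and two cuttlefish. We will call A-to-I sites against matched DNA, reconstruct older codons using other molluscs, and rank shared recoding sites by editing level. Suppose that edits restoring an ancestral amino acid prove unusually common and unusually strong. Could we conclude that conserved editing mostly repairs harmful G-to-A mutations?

You would be arguing from what once existed to what selection now favours. That works only if the competing explanation predicts a different past. Here it does not. Repair predicts strong restorative editing, but so does an advantage in making two proteins, because both must be tolerated and an ancestral residue has already passed that test. You could therefore label valuable sites as mere repairs.

The explanations part company over what happens afterwards. If G is fitter, it should replace the edited A at least at the neutral rate. Keep every site and test that along each ancestor-to-descendant path.

Infer editing from two other species, at least one descending from that ancestor. Count recoding and synonymous sites above 10% editing (N, S) and below 5% (Nw, Sw). Taking weak sites to prefer A, and stronger unwanted editing to be purged at least as well, no more than NA = S × Nw/Sw strong sites prefer A. Without adaptation, the other N − NA prefer G. Multiply these classes by the background nonsynonymous and synonymous A-to-G rates respectively, and simulate the total. A significant deficit supports adaptation in the set, without identifying individual sites.

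For unresolved reasons, labs disagree on whether ancient coleoid recoding sites become G less or more often than synonymous edited sites. Before concluding, vary your species set and your rule for calling ancestral editing, one at a time.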